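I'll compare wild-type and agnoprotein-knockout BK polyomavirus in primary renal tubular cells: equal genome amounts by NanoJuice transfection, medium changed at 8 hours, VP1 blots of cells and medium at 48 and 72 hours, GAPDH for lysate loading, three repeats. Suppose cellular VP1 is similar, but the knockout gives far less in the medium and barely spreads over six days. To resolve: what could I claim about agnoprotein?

A VP1 blot of medium detects capsid protein, whether it comes from virions, empty capsids or broken cells. Transfection injury could therefore contribute signal. However, both genomes receive the same reagent, DNA dose and medium change, and similar cellular VP1 argues against substantially different delivery or expression. If agnoprotein did nothing, both cultures should shed similar amounts and spread similarly. Transfection stress is an unlikely source of a large difference.

Greater lysis of wild-type cells could also raise VP1 in the medium, and lysate GAPDH would not reveal that. This would still be an agnoprotein-dependent route out of the cell, so it affects the mechanism more than the finding. The difference in spread independently suggests that the extracellular signal tracks infectious virus.

Finally, normal VP1 abundance does not establish normal assembly, since a failure to build particles could also reduce both release and spread.

The supported claim is that agnoprotein is needed for efficient release and spread of BK virus in these cells, acting after VP1 production. Claiming a defect specifically in egress would require evidence that knockout cells contain intact, infectious particles, and claiming non-lytic release would require a leakage measurement such as LDH.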